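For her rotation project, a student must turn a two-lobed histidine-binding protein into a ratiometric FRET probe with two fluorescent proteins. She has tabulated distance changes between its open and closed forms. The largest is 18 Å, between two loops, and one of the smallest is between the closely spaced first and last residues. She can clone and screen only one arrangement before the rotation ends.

**Why might the largest movement disappoint?**
Inserting two bulky proteins can disturb folding or closure, even at positions that tolerate small dyes.

**How could the ends give a signal?**
Transfer depends on orientation as well as separation, so closure probably works by turning tightly tethered fluorophores.

**What should she screen?**
She should fuse donor and acceptor to the termini, test every pairing of native and circularly permuted variants, and keep those whose peaks reproducibly change oppositely with histidine. Few comparisons support this choice, so an empty screen should send her to exposed loops outside the pocket.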